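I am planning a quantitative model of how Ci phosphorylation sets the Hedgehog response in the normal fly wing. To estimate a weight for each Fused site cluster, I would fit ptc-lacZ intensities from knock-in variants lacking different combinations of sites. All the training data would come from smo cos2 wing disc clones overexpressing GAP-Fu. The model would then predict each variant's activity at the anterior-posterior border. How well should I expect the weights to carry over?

They may badly underpredict the border. In clones without Cos2, GAP-Fu can stimulate wild-type Ci while variants missing sites stay flat or decline. Yet a variant that barely responds in clones can reach about three-quarters of normal border activity through Fu. Your fit could treat sites as essential when they are dispensable for much of the normal response.

Collect these measurements for every allele, including wild type, normalizing to control borders from the same experiment.

1. Pair your planned clones with cos2 clones lacking GAP-Fu, so that each allele has its own baseline.
2. Measure smo clones expressing GAP-Fu with Cos2 present.
3. Subtract border activity in kinase-inactive fu^(mH63) discs from that in normal discs to estimate the Fu-dependent contribution.

Do not turn a decrease into an inhibitory site weight, because its cause is unknown. Nor should you assume that losing any single cluster blocks stimulation, or that intact sites guarantee it.

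Fit the normal-wing model to the border and the Cos2-containing clones, which can expose partial defects that the border hides. Treat the Cos2-free data as a separate condition.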